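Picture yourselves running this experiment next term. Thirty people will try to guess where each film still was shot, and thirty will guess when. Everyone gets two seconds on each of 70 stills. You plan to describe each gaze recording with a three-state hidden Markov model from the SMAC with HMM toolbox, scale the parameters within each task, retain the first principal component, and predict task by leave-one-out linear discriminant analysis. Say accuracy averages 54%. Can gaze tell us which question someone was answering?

Your instinct will be to shuffle the labels and read off a p value. But those models were fitted from random starts, and shuffling leaves them untouched. In this very pipeline, on recordings like these, a new seed moves the mean by a few percentage points and changes whether a weak result is significant. Averaging over many stills doesn't rescue you.

So here is what you do. First, stop scaling the tasks separately. That uses the answers, and it might amplify the swings, although their size without the leak is an open question. Learn the scaling, component and classifier from each training fold only.

Second, and this is the heart of it, commit to 10 seeds and refit every model under each. Two or three could agree by luck. Prepare 2,000 shuffles of task among participants, and cross-validate every seed with the true labels and that same set. For p, count the shuffles that match or beat the real accuracy, add one, and divide by 2,001.

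Third, look at shuffled accuracy. You want about 50%. If it's far higher, examine your preprocessing, trim any surplus features and start again. Don't take comfort from its being alike across seeds. With one component, it hardly budges even while the verdict changes.

Fourth, give the median across stills as well. It's steadier, but it can top 50% when the mean doesn't, so compare it with shuffled medians.

Now lay the ten results side by side. If they agree, and their spread is small against the distance from chance, report them and move on. Otherwise, examine the stills that score far below chance, and show each seed's mean, shuffled accuracy and p. You never get to pick your favourite. If significance comes and goes, write that the evidence for a task difference is fragile.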